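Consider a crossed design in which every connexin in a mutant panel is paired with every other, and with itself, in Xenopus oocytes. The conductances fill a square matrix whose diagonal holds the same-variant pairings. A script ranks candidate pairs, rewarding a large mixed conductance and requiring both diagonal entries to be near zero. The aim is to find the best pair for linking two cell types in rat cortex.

Remeasure promising pairs in mammalian cells before letting any diagonal entry eliminate them. The reason follows from how an entry arises.

Junctional conductance is G = N × P × γ, where N counts docked channels, P is their open probability and γ is their unitary conductance. These quantities belong to a protein in a particular cell. The matrix therefore measures G(oocyte), while the application depends on G(mammal). A positive first value does not require a detectable second one. Such a mismatch is known for one variant, without an established mechanism, so no conversion factor is available.

We must therefore measure again. Probe docking through fluorescent label exchange between HEK293FT populations, against incompatible controls. Failed trafficking also lowers N, so confirm membrane localization. Measured conductance includes native channels, so perform dual patch clamp in cells lacking Cx43 and Cx45.

The selection rule follows. Accept a pair when its mammalian mixed entry exceeds background and both mammalian diagonal entries remain there, with uncertainty excluding important leakage. Redesign if unwanted coupling persists, and verify accepted pairs in rats.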